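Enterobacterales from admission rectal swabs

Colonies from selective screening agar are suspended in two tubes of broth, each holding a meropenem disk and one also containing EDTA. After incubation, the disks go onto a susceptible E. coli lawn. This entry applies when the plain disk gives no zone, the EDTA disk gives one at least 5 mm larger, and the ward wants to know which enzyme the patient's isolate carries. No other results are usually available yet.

1. Confirm enzyme class before reporting a metallo-β-lactamase (MBL). Repeat with imipenem and imipenem-relebactam disks alongside serine and MBL controls. Recovery with relebactam supports a serine enzyme.
2. Obtain carbapenem MICs and carbapenemase PCR. At this heavy inoculum, a susceptible isolate's chromosomal serine enzyme can exhaust meropenem, and EDTA may mimic inhibition by suppressing cells, although that mechanism is unproven.
3. Keep precautions until inhibitor tests or sequencing resolve the result, because true MBL producers can also have low MICs, negative PCR and ceftazidime-avibactam susceptibility.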